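In adult Canton-S fruit flies (Drosophila) tested singly on a 30 cm thermal gradient, one reading at three minutes gives much the same average temperature preference as waiting 10–20 minutes. Borrowing the customary 20–30 minutes from group assays therefore spends time needlessly. It can also distort comparisons by stretching out the session, because flies choose warmer temperatures as the day progresses.

The likely explanation is that each fly reaches its preferred temperature within three minutes, although a steady average could hide small later movements. Either way, three-minute readings are similar in the same fly on consecutive days. They also detect the warmer preference later in the day and the cooler preference in darkness.

The following setup and schedule are workable.

1. Establish an 18–30°C gradient on a 30 by 2.5 cm aluminum runway with Fluon-coated walls and ceiling. Keep lighting steady, the room near 25°C and humidity at 50–65%.
2. Let the gradient equilibrate for 10 minutes, and recheck it between flies. Check your infrared thermometer against a contact probe.
3. Introduce one fly, leave it for three minutes, record the temperature where it is, and retrieve it.
4. Test within a fixed two-hour window, such as 2:30–4:30 pm, interleaving treated flies and controls. If handling takes one to two minutes, each runway accommodates 24–30 flies.
5. Stagger treatments so that recovery time is matched at testing. The warm shift after overnight sleep deprivation disappears with two hours of recovery sleep.

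Agreement between short and long trials isn't established for other strains or runways, or for sleep-deprived, old, drugged, slow or thermosensory-mutant flies. Three minutes is the first thing to try in other healthy strains on similar runways. Check the timing in all these cases, especially with impaired flies or longer or shallower gradients, where an early reading could reflect speed of arrival.

Use longer, tracked trials when your question concerns movement, settling time or change during a trial. Use a group assay, with its usual duration, to learn how flies distribute in company. For a few healthy Canton-S flies that fit the window, 10–20 minute trials are fine.

To check the timing, take about 12 control and 12 treated flies and read each at 3, 10 and 20 minutes within one trial. Vary the release point, and keep to the same daily window, adding days or runways as needed. Judge any changes against your expected effect; sleep disruption raises Canton-S preference by roughly 1–2°C. If readings drift, wait until they level off, extending the trial if necessary. If flies keep wandering, average several readings or track them. If each fly's readings and the gap between groups hold steady, use three minutes.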